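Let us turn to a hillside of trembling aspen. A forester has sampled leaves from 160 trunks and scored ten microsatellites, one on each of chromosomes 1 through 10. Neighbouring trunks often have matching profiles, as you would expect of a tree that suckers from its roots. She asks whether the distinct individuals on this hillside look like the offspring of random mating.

Counting every trunk as an individual would exaggerate the association among loci, so she needs the usual clone correction. Must she also discard markers first?

That becomes necessary when markers overlap or sit side by side. In the pine fungus *Lecanosticta acicola*, MD11 is contained in MD1 and MD6 runs into MD10, so a panel of ten supplies eight independent loci at best. Those partners travel together through meiosis, and they can raise the standardized index of association, r̄d, however freely the population mates. There, you keep one of each pair before correcting for clones.

But look at where her markers lie. Each has its own chromosome, so they assort independently, just as the permutation test assumes. Dropping any would only lose information.

She therefore keeps all ten, confirms that the genotype accumulation curve levels off, and clone-corrects. She runs poppr's `ia` with 999 permutations on both tables, giving priority to the corrected one. If association remains, she considers ordinary population explanations, such as mixed lineages.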